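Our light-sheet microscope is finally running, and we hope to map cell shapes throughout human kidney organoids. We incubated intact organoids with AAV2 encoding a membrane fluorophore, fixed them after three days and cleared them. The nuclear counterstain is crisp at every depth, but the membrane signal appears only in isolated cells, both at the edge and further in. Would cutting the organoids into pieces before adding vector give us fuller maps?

Leave them whole for now and get your reporter packaged in AAV6. If depth were the only obstacle, you would expect a well-labelled rim. Your outermost cells are bathed in vector and mostly remain dark, which makes the capsid a better suspect. AAV6 can produce fluorescence across nearly an entire kidney organoid, where AAV2 tends to be faint and AAV9 may show nothing. Receptor differences might explain this, but that is unproven.

Dissociate a sibling to estimate cell number. Multiply that by 100,000 vector genomes and divide by the titre per mL to obtain the volume in mL. Give suspended organoids either AAV6 or AAV2 with the same cassette, keep some untreated, and process them together at 72 hours. Score the positive fraction at several depths, and check unfixed siblings by flow cytometry in case clearing dims your fluorophore.

This advice has a narrow evidence base, and some lineages may be missed. Add LTL and PODXL stains to see whether proximal tubules and podocytes are both represented in your maps.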